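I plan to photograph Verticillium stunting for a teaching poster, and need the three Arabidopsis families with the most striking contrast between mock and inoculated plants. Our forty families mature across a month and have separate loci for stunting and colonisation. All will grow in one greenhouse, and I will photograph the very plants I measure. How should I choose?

You are ranking groups on a score that travels with another trait, which normally risks crediting the winners with a property they lack. In this system slow families tend to be more stunted and less colonised. That probably explains why retained height can correlate with colonisation at about +0.3, even with separate loci. Anyone using height to infer fungal load would need to work out that indirect path first.

Your poster, however, claims only that infection stunts plants. Your three families may well be slow and lightly colonised, but neither fact could shrink the contrast in the photograph.

Go ahead with the usual ranking. Divide each family's mean inoculated height by its mean mock height, which allows for inherited dwarfing, and photograph the three with the lowest ratios beside their controls.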